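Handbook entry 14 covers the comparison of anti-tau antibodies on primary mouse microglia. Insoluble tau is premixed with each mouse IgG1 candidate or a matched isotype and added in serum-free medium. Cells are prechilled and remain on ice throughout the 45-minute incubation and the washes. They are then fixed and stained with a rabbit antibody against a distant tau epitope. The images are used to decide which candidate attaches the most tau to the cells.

Brightness can invert a ranking when warm microglia spend hours ingesting tau, because Fcγ receptor engagement accelerates its degradation. These cells stay on ice, where internalisation and lysosomal digestion essentially stop, so brighter means more bound tau.

1. Subtract the untreated-well background, because cells autofluoresce.
2. Divide by cell count, because density varies between wells.
3. Normalise to the matched isotype, because some tau sticks regardless of antibody.
4. Rank from brightest to dimmest at matched doses, because attachment is the question and the bound tau has not been digested.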